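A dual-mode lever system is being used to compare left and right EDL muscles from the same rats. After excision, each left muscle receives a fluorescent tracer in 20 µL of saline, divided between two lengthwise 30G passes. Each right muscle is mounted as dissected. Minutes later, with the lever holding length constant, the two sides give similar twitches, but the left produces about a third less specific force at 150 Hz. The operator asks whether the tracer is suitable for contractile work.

**Does the gap show that the tracer is harmful?**

It does not, because only one side was punctured. Two such passes alone cost roughly 30% of maximal force, much more than their cross-section implies. That volume of saline adds no detectable loss.

**Why are the twitches no reassurance?**

Puncture damage shows mainly at 100–200 Hz.

**What should the operator do?**

Pair tracer with saline, using identical passes and timing, and compare forces at 150 Hz. Because the 30% estimate is thinly supported, check it by also pairing needle-only with untreated muscles.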